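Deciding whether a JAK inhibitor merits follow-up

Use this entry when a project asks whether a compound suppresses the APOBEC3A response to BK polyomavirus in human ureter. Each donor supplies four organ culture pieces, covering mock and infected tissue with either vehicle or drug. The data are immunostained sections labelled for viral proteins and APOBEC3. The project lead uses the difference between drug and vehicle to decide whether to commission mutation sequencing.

1. Harvest all four pieces at approximately day 21. Suppression can only be measured once the vehicle tissue has responded. At day 14, it may stain extensively for large T antigen and VP1 but scarcely at all for APOBEC3, making an effective drug look useless.
2. Stage the infected vehicle piece first. Require inclusions, dissolving nuclei and apical extrusion within preserved epithelium, because the schedule has only modest, qualitative support.
3. Defer the decision if extrusion and APOBEC3 are both missing. Extend the next run if mocks remain healthy, or shorten it if the lining was destroyed.
4. Count infected cells, their antigen-negative neighbours and remote cells separately across several levels, each against the matching mock. Counting infected cells alone misses most of the response.
5. Include an APOBEC3A-specific antibody and a positive staining control. JAK inhibition is not expected to lower APOBEC3B, which could mask suppression with an A/B/G antibody.
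6. Base the recommendation on similarly advanced foci in both infected arms, since delayed infection could mimic suppression. Reduced staining can justify sequencing, but does not itself demonstrate fewer mutations.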